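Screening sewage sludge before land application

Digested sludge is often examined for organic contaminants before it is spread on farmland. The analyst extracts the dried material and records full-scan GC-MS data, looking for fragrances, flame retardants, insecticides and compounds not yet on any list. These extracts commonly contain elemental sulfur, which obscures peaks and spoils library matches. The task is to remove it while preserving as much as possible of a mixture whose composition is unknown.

Granular copper is a sensible first choice for this purpose. Analysts often reject it on the grounds that a metal known to degrade heptachlor, malathion, ethion and diazinon cannot be trusted with unknowns. Those severe losses, however, belong to fine powder. With coarse, properly washed granules, all four typically lose only a tenth to a fifth from solvent, and ranking them by reactivity exaggerates their differences. Tetrabutylammonium sulfite, the supposedly mild alternative, performs similarly for a typical compound but tends to leave a larger minority badly recovered.

Select high-purity copper of 10–40 mesh (roughly 0.4–2 mm). Its low surface area probably explains its mildness, although washing and temperature may share the credit. Activate it in concentrated hydrochloric acid, then wash it successively with ultrapure water, methanol and dichloromethane, using three changes of each. Add half-teaspoon portions to the extract until the newest portion keeps its color. Hold the vial in a refrigerator overnight, and supply more metal if discoloration resumes.

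Validate with a varied standard mixture in triplicate, because individual compounds can still lose half or more. Introduce the internal standard after treatment and normalize all responses to it. Percentage recovery equals 100 times the normalized treated response divided by the normalized untreated response. Judge competing cleanups by the 10th percentile as well as the median. Process a blank too, as either cleanup can contribute phthalate and adipate plasticizers. Recoveries far under 80% for the four pesticides should prompt a search for fine particles, residual acid or excessive copper.

These expectations have a narrow basis in isooctane solutions near 1 ng/µL. They may not extend to sludge, other solvents, much lower concentrations, heat or prolonged contact. Measure recovery in a fortified sludge extract, corrected for its native content, and verify sulfur removal at m/z 64 and 256.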